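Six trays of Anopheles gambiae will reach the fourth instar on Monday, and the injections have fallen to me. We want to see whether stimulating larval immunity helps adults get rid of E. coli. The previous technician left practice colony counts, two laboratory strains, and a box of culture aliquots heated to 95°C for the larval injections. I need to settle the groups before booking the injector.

I see the appeal of those aliquots, since nothing in them can survive into the adult. Unfortunately, they will probably protect no better than a needle wound. Live cells, or particles the insect cannot break down, should remove more than half of the adult burden. The likely requirement is persistence through metamorphosis, although it has hardly been tested across colonies or killing methods.

So on Sunday I will start a tetracycline-sensitive culture in LB at 37°C. On Monday I will adjust it to about OD600 5 and deliver 69 nL alive into each mesothorax, plating to confirm roughly 34,000 colony-forming units. The heated aliquots become one comparison, together with no injection, sterile LB and 1 µm carboxylate-modified beads at 0.2% solids in PBS. Beads succeeding where dead cells fail would favor persistence.

At five days old, adults get tetracycline-resistant E. coli, followed by individual plating on tetracycline 24 hours later. I need three independent runs with at least ten adults per sex and group. If unchallenged adults still hold larval bacteria or extra hemocytes, I will call the effect transstadial immune activation.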